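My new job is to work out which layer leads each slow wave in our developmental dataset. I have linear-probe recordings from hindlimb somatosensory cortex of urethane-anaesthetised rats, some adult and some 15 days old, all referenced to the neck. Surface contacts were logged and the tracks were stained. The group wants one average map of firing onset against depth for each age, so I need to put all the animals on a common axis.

Above all, I must align to the pia and take layers from the tracks, dividing histological depths by √(area after processing/area before). Lining everyone up on the delta reversal would shift the pups roughly 350–500 µm and could invent a change in the leading layer.

That is because adults reverse near 400 µm, with greatest negativity in layer V, while P14–16 pups reverse gradually around 750–900 µm (layers IV–V), with greatest negativity in VI. I cannot rescale this away. Thickness is already adult-like, and it is the middle-layer synaptic currents that have yet to mature.

Next I will plot mean squared 0.5–3 Hz voltage by depth, find each trough, confirm opposite signs across it, and note the median and spread for each age. Where it is unclear, I will take the negative second spatial derivative of voltage, expecting mainly deep sinks in pups. Then I can average onsets by anatomical layer.

These juvenile depths are thinly supported, so I will trust our sections if they disagree.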